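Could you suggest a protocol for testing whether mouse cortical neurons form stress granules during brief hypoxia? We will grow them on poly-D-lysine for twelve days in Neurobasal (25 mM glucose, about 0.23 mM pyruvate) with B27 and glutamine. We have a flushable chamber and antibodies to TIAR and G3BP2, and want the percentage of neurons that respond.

Start with what the neurons will be sitting in when the oxygen drops. Their medium was designed to keep them comfortable, and you want to see them react to hardship. Ingredients that support growth can also mute a stress response, so that capable cells look indifferent.

The candidate in your recipe is pyruvate, which can prevent hypoxic granules in glioblastoma cells, possibly by acting as an antioxidant. Without it, one or two hours of hypoxia can give granules in most of those cells. For neurons this is only a suspicion, but if it holds, you would underestimate their response or miss it altogether.

Pilot three media, each under hypoxia and normoxia: your growth medium, pyruvate-free high-glucose DMEM with glutamine, and that DMEM with 1 mM pyruvate restored. Rinse and switch about an hour beforehand, and check that the normoxic neurons stay healthy and free of granules. Try one and two hours below 1% oxygen, fixing immediately. If granules appear in the DMEM and the add-back suppresses them, use pyruvate-free medium for the main experiment.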